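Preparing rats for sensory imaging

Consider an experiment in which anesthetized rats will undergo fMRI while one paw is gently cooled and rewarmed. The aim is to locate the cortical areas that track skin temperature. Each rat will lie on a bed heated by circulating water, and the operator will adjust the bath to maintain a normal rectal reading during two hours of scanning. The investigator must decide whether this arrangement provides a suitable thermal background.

Rectal temperature does not describe the surface on which an animal lies. In isoflurane-anesthetized mice, water-heated MRI cradles can produce belly contact of 45 °C or more despite a normal core. That finding comes from mice, and its size varies with the setup, so a rat bed needs its own measurement.

Water at or below about 38 °C cannot heat skin into the noxious range and is acceptable if it maintains the animal. For hotter water, calibrate thin fiber-optic probes inside the magnet, where they can read several degrees low. After rectal temperature stabilizes, sample several belly–floor positions directly over the pipes in a few rats.

Retain the bed when every position is within 2 °C of rectal temperature. For higher readings short of about 40 °C, warm the surroundings, cool the water and repeat. At about 40 °C or above, move to a suspended grid in a chamber with separately heated floor and shell. Start from the mouse setting of 36.0 °C air, and adjust it against the rat's rectal, back and belly readings before imaging.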